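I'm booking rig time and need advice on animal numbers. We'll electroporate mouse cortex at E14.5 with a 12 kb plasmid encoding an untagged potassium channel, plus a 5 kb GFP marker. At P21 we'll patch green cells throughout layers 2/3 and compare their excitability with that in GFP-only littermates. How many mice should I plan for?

Litter effects are the usual concern, but your littermate controls cover those.

Your numbers depend on one molecule vouching for the arrival of a much longer one. Molecules pulled electrically through a meshwork tend to separate, so the quicker can turn up where the slower never does.

Probably for this reason, a large plasmid in embryonic cortex favours later-born, superficial neurons, while a small one also labels earlier-born, deeper cells, contrary to what dilution suggests. Some of your deepest green neurons will therefore lack the added channel. They will shrink the apparent effect, and more mice would only estimate that shrunken effect more precisely.

Before booking, enlarge the marker to about 12 kb and use it in both groups. Keep stocks cold, and compare their supercoiling on a gel, uncut. Mix them at equal molarity, at no more than about 4 µg/µL in total. Pilot a size-matched fluorescent pair, which should co-express without a depth offset. Then calculate numbers from pilot recordings with the matched plasmids, counting each mouse as one replicate.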